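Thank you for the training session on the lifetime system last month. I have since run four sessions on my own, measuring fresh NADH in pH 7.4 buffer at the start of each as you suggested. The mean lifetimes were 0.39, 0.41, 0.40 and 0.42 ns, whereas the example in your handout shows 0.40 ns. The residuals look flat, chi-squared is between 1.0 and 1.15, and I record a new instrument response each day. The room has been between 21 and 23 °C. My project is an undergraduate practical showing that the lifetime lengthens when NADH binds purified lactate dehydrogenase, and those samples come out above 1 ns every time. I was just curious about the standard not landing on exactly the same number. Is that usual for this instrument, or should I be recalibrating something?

Yes, that is entirely usual, and there is nothing to recalibrate. Your four readings average 0.405 ns and all fall within 0.02 ns of the handout, which matches the accepted value of about 0.4 ns for free NADH at room temperature.

Differences of 10 or 20 picoseconds come from photon counting noise, slight shifts in the instrument response and the fit itself, with a small contribution from temperature. Flat residuals and chi-squared values of 1.0 to 1.15 show that the fits describe your data well. The increase you see with lactate dehydrogenase is at least 0.6 ns, about twenty times the whole spread of your standard, so the demonstration has plenty of margin.

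Carry on with fresh NADH and a daily instrument response, keeping the same fit settings. You could also give the students your four values, as they make a nice example of ordinary measurement scatter beside a real binding effect.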